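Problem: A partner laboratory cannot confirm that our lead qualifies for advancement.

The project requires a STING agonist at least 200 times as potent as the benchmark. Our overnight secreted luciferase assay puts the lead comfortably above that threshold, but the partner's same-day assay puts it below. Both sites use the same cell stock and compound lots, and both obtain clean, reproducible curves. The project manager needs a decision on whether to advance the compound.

Most people would first remake the stocks and add replicates, expecting the benchmark to cancel any protocol differences. It cancels incubation time only if both EC50 values move by the same factor. With an accumulating reporter, a slow agonist's EC50 may keep dropping while a fast one's barely changes, which can move their ratio by tens of fold. Both sites could be right.

1. At one site, run complete curves for both compounds at 8 and 24 hours, adding either site's usual time if it differs. Hold everything else constant.

2. Dilute far enough to capture a 100-fold fall in EC50. Make sure the weaker early signal still defines a top and a bottom.

3. With the lead as A, calculate R(t) = EC50_B(t)/EC50_A(t) at every time and S = EC50(early)/EC50(late) for each compound. The lead's advantage changes by S_A/S_B.

4. Repeat independently and test log(S_A/S_B) against zero. If it differs, sample more times to learn whether R levels off.

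5. Compare onset by dosing each compound at its EC80, recording which time point supplied that value. Follow STING phosphorylation, normalized to a loading control, through the first several hours. A later peak supports slower onset but does not explain it, since a very dilute compound may simply bind or accumulate slowly.

6. If the shifts agree, give one ratio for the tested window and look elsewhere for the disagreement. Otherwise, give the manager each ratio with its time, presenting none as the true one. If they straddle 200, the criterion must specify a time before it can decide anything.

Do not convert one site's result with a borrowed correction factor. Evidence on the size of this effect covers very few compounds, and your pair needs its own measurement.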